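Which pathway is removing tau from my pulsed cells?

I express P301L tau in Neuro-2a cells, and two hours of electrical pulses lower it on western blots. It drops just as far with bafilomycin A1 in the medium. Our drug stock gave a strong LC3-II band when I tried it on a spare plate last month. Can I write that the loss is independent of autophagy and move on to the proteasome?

Best answer: Not yet, because your spare plate was never pulsed. Electrical stimulation can erase most of the LC3-II buildup that bafilomycin causes, so you need to verify the block with the current on.

Split your tau cells into vehicle and bafilomycin groups, each with sham or stimulation. Leave the drug on for six hours, pulse during the final two, and lyse everything the moment pulsing stops. Waiting could let LC3-II build up again and hide the problem.

Normalize LC3-II to a loading control and confirm that the drug raises it in shams. Then divide the bafilomycin-minus-vehicle difference in pulsed cells by the same difference in shams. A value well below one, given your replicate scatter, leaves the block unverified and autophagy still a candidate. In that case, check viability and lysosomal acidity, then try another dose or ATG7 depletion, also validated during pulsing.

Evidence for this interference is thin, and your cells may not show it. If the block holds and tau still drops, you have a case against autophagy.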